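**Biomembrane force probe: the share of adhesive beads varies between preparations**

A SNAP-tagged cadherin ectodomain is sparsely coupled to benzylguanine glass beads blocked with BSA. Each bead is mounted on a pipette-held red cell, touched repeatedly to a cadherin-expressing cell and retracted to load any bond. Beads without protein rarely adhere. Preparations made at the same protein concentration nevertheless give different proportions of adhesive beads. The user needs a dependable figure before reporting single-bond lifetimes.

Test beads made without benzylguanine but exposed to the whole cadherin fusion, and accept a probe as active only when it adheres repeatedly. Keep blocking, washing and contact settings identical.

**Likely cause:** Some cadherin may lodge on the BSA despite the covalent chemistry, form one bond and come away on retraction. This raises the adhesive share and can contribute short lifetimes, while protein-free controls look clean. The evidence is qualitative and comes from an actin-binding protein, so let your ligand-free beads show whether it applies.

**Remedy:** Begin with a minimum of two separate loaded adhesions. Give every probe enough touches to expect about six, judging from probes that rebind. Tally one-time adherers separately, leave them in the number tested and drop their lifetimes. If ligand-free probes pass, wash more thoroughly or raise the minimum. Then dilute until about a tenth qualify, and use lifetimes from those showing only single-step release over tens of adhesions.

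**Limits:** Do not require repeats if pulling permanently alters the molecule or rebinding is too slow to see. Passing does not prove that the binding unit is a monomer.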